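Dear student,

Two genes that rise together in normalised RNA sequencing data are easily taken for partners. Yet normalisation assumes that all counts grow in proportion to a sample's total reads. Two genes that both break this rule can correlate for that reason alone.

Immunologists can err the other way. Dividing a displayed protein fragment by the total of its surface carrier can understate its increase, since the carrier rises too, probably because fragments are in short supply. In both cases the yardstick misbehaves and the biology gets the blame.

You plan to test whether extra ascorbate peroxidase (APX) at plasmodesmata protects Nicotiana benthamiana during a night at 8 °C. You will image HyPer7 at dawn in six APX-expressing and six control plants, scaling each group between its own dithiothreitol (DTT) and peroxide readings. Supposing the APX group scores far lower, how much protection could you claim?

Like the carrier total, your endpoints are exposed to the very manipulation being tested. A raised zero would depress the APX score and could exaggerate protection. The enzyme also suppresses the peroxide response, so with both ends moving you could claim no particular amount.

The surprise is that DTT raises the plasmodesmal HyPer7 ratio in APX-expressing tissue, probably by provoking peroxide production. Test 10 mM DTT against mock at three minutes in both groups, chilled and unchilled, and discard any floor that isn't lower. Use unchilled leaves with APX alone for the minimum, after verifying that they read below controls. Never add DTT to them. Take the maximum with 10 mM peroxide in leaves without added APX, apply this pair to both groups, and claim protection only if the raw ratios show it too.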